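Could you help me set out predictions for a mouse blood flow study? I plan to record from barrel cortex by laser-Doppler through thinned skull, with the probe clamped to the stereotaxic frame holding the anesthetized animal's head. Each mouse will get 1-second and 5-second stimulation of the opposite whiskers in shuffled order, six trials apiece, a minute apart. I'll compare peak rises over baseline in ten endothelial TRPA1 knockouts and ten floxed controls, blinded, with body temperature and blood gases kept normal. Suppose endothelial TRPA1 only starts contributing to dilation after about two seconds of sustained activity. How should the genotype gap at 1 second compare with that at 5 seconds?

I start with what laser-Doppler needs from a tissue. It was developed on accessible, diffusely perfused tissues such as skin, and it assumes that light reaches the microvessels, that the surrounding tissue stays still, and that the optical properties remain stable. Thinned mouse skull is translucent, and clamping the probe to the frame that holds the head removes most relative movement. Bone and surface vessels could dilute the percentage rise, but they would do so similarly at both durations. With the probe over the responsive barrels and away from large vessels, I see no reason for that to create or erase a duration-dependent gap.

Next I wonder about timing, because blood flow lags neural activity. The response to a 1-second stimulus may peak at roughly two seconds, which sounds close to the proposed threshold. But the supposition concerns sustained activity, and the evoked firing largely subsides soon after the whiskers stop. It would have to persist for about another second to recruit TRPA1, so I expect little contribution. A minute between trials should also allow recovery, and shuffling spreads any remainder across both durations.

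Could the 5-second response peak before TRPA1 joins in? A dominant early peak would hide a later deficit. Under anesthesia, though, flow usually builds over several seconds, peaking roughly three to six seconds after onset, so the peak should include a TRPA1 contribution. The averaged traces will show whether that holds here.

I therefore predict little or no genotype gap at 1 second and a larger gap at 5 seconds, with knockouts showing the smaller peak rise. The 5-second traces should initially overlap, then separate after about two seconds plus a short vascular delay. I would test the genotype-by-duration interaction directly. The supposition gives its direction, while its size depends on how much dilation TRPA1 supplies.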